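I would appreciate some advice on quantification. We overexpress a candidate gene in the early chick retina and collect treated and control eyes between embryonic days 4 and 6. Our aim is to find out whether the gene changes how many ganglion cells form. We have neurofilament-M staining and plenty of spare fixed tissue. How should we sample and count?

Use the spare tissue, because marker choice matters more than sampling. Every class of retinal neuron makes neurofilament-M and the RA4 antigen for a while, so a general rise in neurogenesis would resemble extra ganglion cells. Even labeled cells moving vitreally may be amacrine or horizontal precursors.

Choose embryos of equal Hamburger–Hamilton stage, and section at 10 µm at one consistent site 50–600 µm from the optic nerve head. Apply DAPI, anti-Prox1 (1:5,000) and either anti-Islet1 (1:50) or anti-Hu C/D (1:100), keeping that choice for all groups. On thin confocal slices spanning the retinal wall, tally cells that carry your chosen marker but no Prox1.

For day 6 eyes, or younger ones if the gene speeds development, remove choline acetyltransferase-positive cells or corroborate with Brn3a. Cholinergic amacrine cells otherwise slip through, being Islet1-positive and Prox1-negative. Finally, make sure your marker stays out of AP2α-positive cells in each condition, since its specificity rests on largely qualitative evidence. Describe your existing staining as showing immature neurons of mixed identity.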